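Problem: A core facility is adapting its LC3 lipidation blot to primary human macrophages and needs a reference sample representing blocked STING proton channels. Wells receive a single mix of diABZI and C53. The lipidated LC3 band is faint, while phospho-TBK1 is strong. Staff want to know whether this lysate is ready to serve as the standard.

Remedy: Remake the sample with staggered additions. The combined mix can strand STING in puncta before the Golgi, where it still activates TBK1, so the faint band may simply reflect stalled transport. Image a diABZI-only time course, staining STING and GM130. Add C53 when the Golgi's share of STING peaks, before LC3 puncta emerge, and harvest two hours after stimulation. Accept the standard only if confocal images show STING entering and leaving the Golgi. Reports of stranding are mixed and cover few cell lines, so examine your co-treated macrophages too.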